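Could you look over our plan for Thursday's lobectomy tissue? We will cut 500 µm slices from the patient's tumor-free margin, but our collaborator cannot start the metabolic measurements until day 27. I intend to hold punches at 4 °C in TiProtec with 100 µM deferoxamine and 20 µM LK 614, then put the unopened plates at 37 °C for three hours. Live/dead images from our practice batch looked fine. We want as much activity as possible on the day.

Make up Thursday's solution without deferoxamine or LK 614. By four weeks, with your rewarming procedure, these chelators can leave metabolism around fivefold lower. Your images cannot exclude this, since barely active cells can still stain as alive.

Record Alamar Blue activity before storage and again after rewarming on day 27, subtract the blank from each, and divide the later reading by the earlier one. Expect to keep roughly half. Because support for this change is still thin, store a few matched punches with chelators too, and let recovered activity decide future batches.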